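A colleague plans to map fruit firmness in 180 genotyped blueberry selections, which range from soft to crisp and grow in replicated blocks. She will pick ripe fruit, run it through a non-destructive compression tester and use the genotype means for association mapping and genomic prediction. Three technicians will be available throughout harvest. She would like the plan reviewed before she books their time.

Most people would first check that the readings differ among genotypes and agree with how the fruit feels, and then trust the tester. An instrument can pass both checks and still give a weak genetic signal. In strawberry families ranging from soft to very firm, trained assessors' scores reveal marker associations that a compression tester misses, although the methods correlate. The cause is unknown. The evidence is limited to one population, site, season and instrument, so blueberries need their own comparison.

1. Train the technicians to common nine-point scales. Treat skin, from fragile to strong, and flesh, from soft to firm, as separate traits.

2. Sample ripe fruit and assess it on the day of picking. Three berries per plant in each of five replicate plantings works in strawberry.

3. Take the compression readings first, and then score those same berries by hand. Record date, block and assessor, since people can differ on skin scores even after training.

4. Fit a mixed model for each trait, testing date, block and, for the scores, assessor by likelihood ratio. Carry forward adjusted genotype means, weighted by replication.

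5. Calculate each trait's broad-sense heritability as H² = Vg/(Vg + Ve/r), where Vg is genotypic variance, Ve is residual variance and r is the number of replicates.

6. Make 100 random 80:20 training and test splits of the genotypes. For each trait, average the correlation between genomic predictions and held-out means. This is its predictive ability.

Hand scoring does not guarantee associations. If both methods perform poorly, she should examine her replication and the range of firmness actually present. Otherwise, steps 5 and 6 settle the choice. She should book the technicians for both measurements and keep the two hand scores primary unless the tester matches them on heritability and predictive ability in her blueberries.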